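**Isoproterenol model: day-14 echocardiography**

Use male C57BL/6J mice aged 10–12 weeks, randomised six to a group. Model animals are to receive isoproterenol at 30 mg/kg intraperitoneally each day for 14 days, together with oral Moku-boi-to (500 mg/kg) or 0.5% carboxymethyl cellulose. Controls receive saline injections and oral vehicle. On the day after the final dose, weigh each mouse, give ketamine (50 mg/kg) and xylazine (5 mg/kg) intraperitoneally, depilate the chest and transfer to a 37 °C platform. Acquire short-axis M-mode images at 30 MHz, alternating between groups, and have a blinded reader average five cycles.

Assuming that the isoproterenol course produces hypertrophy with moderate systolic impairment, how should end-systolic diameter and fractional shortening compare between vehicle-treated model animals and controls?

Let's start with what we are measuring. Fractional shortening is end-diastolic minus end-systolic diameter, divided by end-diastolic diameter. A weaker ventricle empties less completely, so we need to ask whether anything in the handling could hide or imitate that.

Ketamine–xylazine is the main candidate, because xylazine reduces sympathetic drive, slows the heart and can lower shortening. To erase moderate impairment, however, it would have to depress controls substantially more than model animals. We are giving both groups the same fairly light, weight-adjusted dose and alternating between them, so we expect mainly a shared shift. Recorded heart rates would reveal a marked imbalance. Depilation and gel cool a mouse, adding to the bradycardia, but both groups get them and the warmed platform limits the effect.

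Could leftover isoproterenol stimulate the model hearts and conceal their weakness? It is cleared quickly, and we image the next day, so its acute action should be gone. Any persisting receptor desensitisation is part of the model. Injection stress and oral dosing are matched, and 0.5% carboxymethyl cellulose has no appreciable cardiac action by mouth.

We should therefore see a larger end-systolic diameter and lower fractional shortening in vehicle-treated model animals than in controls. Absolute shortening in both groups will probably be below that of conscious mice, but the direction of the comparison should hold.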